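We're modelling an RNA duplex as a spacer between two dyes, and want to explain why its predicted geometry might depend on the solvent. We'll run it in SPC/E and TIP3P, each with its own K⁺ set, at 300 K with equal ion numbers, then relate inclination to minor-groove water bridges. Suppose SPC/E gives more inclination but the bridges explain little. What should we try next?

Look at what else your solvent switch replaces. When two ingredients change together, searching ever harder within one can miss an effect belonging to the other.

Your second ingredient is potassium. The SPC/E version gathers more in the major groove and at phosphates, even at equal concentration, so further hydration analysis could waste weeks. Water contributes, but on limited evidence the ion parameters are the likely main cause of the extra inclination.

Next, run SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, keeping box size and ion numbers fixed. Average inclination without the two end pairs on each side, and count K⁺ within about 3.5 Å of the RNA. Both should follow the ion set if it is responsible. Use these mixed runs for diagnosis only, and take dye geometries from the matched ones.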